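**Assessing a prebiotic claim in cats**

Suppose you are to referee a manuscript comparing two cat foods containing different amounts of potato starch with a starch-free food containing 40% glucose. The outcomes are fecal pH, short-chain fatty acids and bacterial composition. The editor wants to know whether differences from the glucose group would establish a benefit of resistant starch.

Reviewers usually check that each test food differs significantly from the control, which takes for granted that the control animals were well. Beagles fed about 45% glucose without starch develop diarrhea and lose weight, and all three of these outcomes shift sharply. Corn foods differing fourfold in resistant starch, at low levels, give them similar total fatty acids and microbiota. The picture is not uniform across labs, and cats on potato starch may respond otherwise, so check it against the authors' own records.

1. Request stool scores, fecal dry matter, intake and weight for every group, alongside values on the cats' usual food.
2. Ask for resistant starch assays of the finished foods.
3. Ask for all pairwise comparisons. Be wary if the potato foods resemble each other and only the glucose food stands out.

If the control was tolerated, let it stand. If it caused diarrhea, require the authors to say so, reanalyze the tolerated foods separately and limit their claim to what that analysis supports.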